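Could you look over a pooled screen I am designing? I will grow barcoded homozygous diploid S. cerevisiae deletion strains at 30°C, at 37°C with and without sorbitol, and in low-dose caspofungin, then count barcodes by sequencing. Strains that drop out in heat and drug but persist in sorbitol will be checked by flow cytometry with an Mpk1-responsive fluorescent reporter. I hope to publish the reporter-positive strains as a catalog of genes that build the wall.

Your reporter responds to the same thing as your selections, namely wall stress, so it cannot confirm why a barcode disappears. In the S288c diploid, losing RGC1 and RGC2 gives sorbitol-remedial lysis, caspofungin sensitivity and active Mpk1, all through retained glycerol. Whether that accounts for many hits in a pool is unsettled, so check strains individually.

Regrow each hit to log phase in YPD, unstressed, and assay intracellular glycerol per A600. Include wild type, with fps1Δ as the high reference.

Also suspend washed 30°C cells in water at about 0.7 A600 and track turbidity in 150 µg/ml Zymolyase 20T, with wild-type and enzyme-free wells. The rgc double mutant digests unexpectedly slowly.

For hits with several times the normal glycerol, knock out GPD1 and GPD2 together and repeat the heat, drug and Mpk1 assays. Treat a known wall mutant identically, because it might be rescued as well.

List the high-glycerol, selectively rescued hits under glycerol handling, and pursue those with normal levels as wall or signaling genes.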